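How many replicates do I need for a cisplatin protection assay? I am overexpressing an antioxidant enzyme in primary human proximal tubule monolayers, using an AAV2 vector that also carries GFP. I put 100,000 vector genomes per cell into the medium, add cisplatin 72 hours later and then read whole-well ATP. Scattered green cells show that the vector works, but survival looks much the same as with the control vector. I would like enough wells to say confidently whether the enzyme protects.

Fix delivery before adding wells, starting with a switch to AAV6. Whole-well ATP averages over all cells. If protection stays within expressing cells, the observed benefit is roughly the transduced fraction multiplied by the benefit in those cells. Under your conditions, AAV2 may reach only about one cell in ten, shrinking a real effect tenfold. AAV6 can reach the great majority, while AAV9 is likely to do worse than your present vector.

Obtain the same reporter cassette in AAV6 and AAV2. Count a spare well, then give each test well 100,000 vector genomes per cell. After 72 hours, measure the green percentage of live single cells by flow cytometry, using untransduced cells to place the gate. The evidence for this ranking is narrow, so confirming it in your donor's cells is worthwhile.

Next, repeat with the enzyme construct, because reporter coverage may overstate what your cargo achieves. Keep the lowest dose that covers enough cells without lowering viability or raising injury markers. Then estimate your replicate number from the variability of those wells.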